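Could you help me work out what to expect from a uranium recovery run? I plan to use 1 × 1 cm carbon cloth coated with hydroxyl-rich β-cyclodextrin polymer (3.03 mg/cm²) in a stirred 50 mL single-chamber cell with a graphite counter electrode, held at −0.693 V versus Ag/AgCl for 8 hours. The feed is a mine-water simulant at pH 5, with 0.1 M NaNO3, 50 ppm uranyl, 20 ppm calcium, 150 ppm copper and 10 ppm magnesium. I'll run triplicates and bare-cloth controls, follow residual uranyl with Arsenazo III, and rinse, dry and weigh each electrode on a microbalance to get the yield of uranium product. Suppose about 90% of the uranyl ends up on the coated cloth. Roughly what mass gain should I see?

The polymer's hydroxyl groups bind uranyl, but the cloth is also a cathode and will reduce any accessible metal ion that is easy enough to reduce. Your potential is about −0.49 V versus the standard hydrogen electrode, roughly 0.75 V beyond where copper begins to plate at this concentration.

That makes me question how much of the deposit will be uranium. Calcium and magnesium cannot plate here and total only 1.5 mg, so they should add little. Copper, however, totals 7.5 mg against 2.5 mg of uranyl. If eight hours of stirring delivers 90% of the uranyl to the cloth, most of the copper should deposit too, as metal or Cu₂O.

Expect a gain of roughly 8–11 mg, of which only about 2.3–3 mg is uranium oxide or hydrated uranate. Treating it all as product would overstate your yield three- to fourfold. Subtracting the bare-cloth gain won't reliably correct this, because that cloth collects its own amounts of both metals. Strip the deposit in nitric acid and measure uranium and copper by ICP instead.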